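It seems safe to assume that putting every test sugar on the same carrier makes a binding screen fair. However, a protein may ignore a sugar on one carrier and bind it on another, possibly through a difference in accessibility. The protein then appears more selective than it is.

A cell biologist may likewise mix cells making one membrane protein with cells making its partner, and recover no complex. Some such proteins reach across only when their own cell makes the partner too. Each design leaves out a setting that binding needs, and so yields a convincing false negative.

**Exercise**

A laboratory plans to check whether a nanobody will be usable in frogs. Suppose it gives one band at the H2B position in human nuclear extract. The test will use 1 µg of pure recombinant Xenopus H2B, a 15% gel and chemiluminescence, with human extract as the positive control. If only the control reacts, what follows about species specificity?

**Solution**

Nothing firm follows, because the frog protein is alone and the human protein has company. Pure H2B resembles the sugar on the wrong carrier, and H2A may be the omitted helper, as in the cell mixture. A useful reagent could be dismissed as human-specific.

The control band never proved that H2B alone holds the epitope. Nanobodies can give such a band while recognising only H2A–H2B dimers, which probably form again on the membrane. For both species, blot H2A, H2B and their equimolar mixture, holding each histone at 1 µg. If only mixtures react, confirm with an overlay of soluble partner on each blotted histone, and an ELISA of singles and dimers. Judge cross-reactivity by comparing frog dimer with human dimer.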